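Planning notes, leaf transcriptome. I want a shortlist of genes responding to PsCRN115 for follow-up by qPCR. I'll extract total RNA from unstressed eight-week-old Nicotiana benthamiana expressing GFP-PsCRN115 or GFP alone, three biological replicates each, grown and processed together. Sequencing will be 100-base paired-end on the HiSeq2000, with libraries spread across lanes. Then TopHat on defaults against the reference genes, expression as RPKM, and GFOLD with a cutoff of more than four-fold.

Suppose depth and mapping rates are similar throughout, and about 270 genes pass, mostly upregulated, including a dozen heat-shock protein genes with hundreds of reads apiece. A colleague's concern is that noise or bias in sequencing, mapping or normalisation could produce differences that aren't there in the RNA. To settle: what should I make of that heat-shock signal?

Counting noise at hundreds of reads is roughly 5 to 10%, far short of four-fold, and GFOLD already discounts changes that rest on low counts. Length, GC and mapping biases affect a given gene similarly in both groups, so they largely cancel in the ratio. Shared processing and spreading across lanes leave no evident batch effect tied to genotype.

RPKM can shift if a few transcripts take over a library, but a false four-fold rise would need about three-quarters of the control reads to come from transcripts lost in the PsCRN115 plants. That would lift nearly every gene, whereas only about 270 pass. Reads could be misassigned between close homeologues in this allotetraploid, which would blur which copy responds, but the extra heat-shock reads must still come from heat-shock transcripts.

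The signal reflects a real difference in the RNA: heat-shock protein transcripts are more abundant in the GFP-PsCRN115 leaves than in the GFP controls. These genes go on the qPCR shortlist.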